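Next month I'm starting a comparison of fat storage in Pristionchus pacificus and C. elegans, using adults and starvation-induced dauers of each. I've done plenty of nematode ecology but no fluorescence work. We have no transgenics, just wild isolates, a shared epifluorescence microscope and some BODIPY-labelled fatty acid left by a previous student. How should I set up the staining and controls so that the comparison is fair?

I'd use fixed Nile Red or Oil Red O staining as your main measure and keep the BODIPY as a supporting one. Fed dye depends on feeding and uptake, which may differ between species, and what it labels changes with stage. In C. elegans adults the brightest spots are probably gut granules that aren't fat stores, whereas in newly formed daf-2 mutant dauers they are mostly lipid droplets. That may not hold for starvation-induced dauers or Pristionchus, so check the live pattern against fixed staining in each group. Dauers don't feed, so they must be labelled beforehand.

- Grow both species on the same OP50 batch at 20°C. Match young adults by stage, since Pristionchus develops more slowly, and match dauers by time since formation. Pick dauers by morphology unless you've checked that SDS treats both species equally.
- Wash in PBS with 0.01% Triton X-100, fix in 40% isopropanol for three minutes, and stain for two hours in the dark with about 30 µg/ml Nile Red in 40% isopropanol. Wash and image in the green channel.
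- Pilot the dauers first, as their cuticle resists staining. If they're patchy, add freeze-thaw cycles for all groups.
- Include unstained animals for autofluorescence and starved adults as a low-fat control in each species.
- Fix the exposure on your brightest sample without saturating, and report background-subtracted intensity per body area for about 30 animals per group, in three independent batches.

Use at least three isolates per species, or you're only comparing strains. If the species differ, confirm it with a biochemical triglyceride assay.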